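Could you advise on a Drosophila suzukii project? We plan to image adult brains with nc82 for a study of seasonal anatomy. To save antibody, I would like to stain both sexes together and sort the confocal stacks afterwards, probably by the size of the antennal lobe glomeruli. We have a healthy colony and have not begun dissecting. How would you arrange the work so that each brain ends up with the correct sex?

Keep the sexes apart for now. Sorting intact flies by external anatomy is faster than any reading of their brains. If pooling would save enough to matter, test it first, and look beyond the glomeruli.

In laboratory Drosophila melanogaster, four protocerebral regions are visibly larger in males, and informed observers sex raw nc82 stacks with essentially 100% accuracy. Three of them, the ring, arch and lateral junction, show stronger statistical evidence of enlargement than the glomerulus DA1. That makes them the first places to look, but the accuracy is not established for suzukii.

1. Learn the landmarks in melanogaster brains of known sex, comparing slices at matching depths. The ring surrounds the mushroom body peduncle. The arch crosses the dorsal protocerebrum above the central complex. The junction lies laterally, where those two meet. The fourth region, the pars intercerebralis, is at the dorsal midline.

2. Look for the corresponding regions in a few labelled suzukii males and females. Use the unregistered stacks, and don't rely on standard compartment outlines, because these regions are not traditional compartments.

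3. Take about 20 fresh suzukii of each sex, identified externally and separate from your practice animals. Stain and image them identically. Do this for each seasonal form you intend to pool.

4. Have a colleague code the files and keep the key.

5. Score every stack blind. Inspect the ring, arch and junction first, then the pars intercerebralis. Call fuller regions male and slighter ones female, using DA1 as support if you can identify it.

6. Compare your calls with the key. This tells you whether the method works on this material in your hands.

If all or nearly all calls are correct, pool the brains and sex them visually. Otherwise, review landmarks, damage and staining, and run the project in separate, labelled tubes.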